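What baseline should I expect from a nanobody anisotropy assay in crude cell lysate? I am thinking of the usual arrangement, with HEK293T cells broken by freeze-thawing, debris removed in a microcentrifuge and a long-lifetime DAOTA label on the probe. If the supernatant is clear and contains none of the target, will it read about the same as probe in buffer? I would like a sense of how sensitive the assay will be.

Most people would spin until the sample looks clear and accept whatever baseline remains. Expect that baseline to stay well above buffer, probably because soluble DNA and RNA remain in the supernatant. A sensitivity estimate made at that point counts removable background as the assay's floor.

Warm nuclease treatment before centrifugation brings the baseline down, though not necessarily all the way to buffer. Use the complete procedure. Give 1.5 × 10^7 cells three freeze-thaw cycles in 300 µL PBS (pH 7.2) containing 5 mM MgCl2, Triton X-100 and protease inhibitors. Add 3 µL UltraNuclease, leave for 1.5 hours at 37 °C, then centrifuge for 20 minutes at 20,000 × g and 4 °C.

Before adding enzyme, set aside an iced portion and a portion to warm without it, scaling the dose to what remains, because the incubation itself may help. Spin these too, and compare all three with buffer using an irrelevant DAOTA nanobody. Confirm that your protein withstands the warming, then judge sensitivity from treated, target-free lysate as concentrated as your samples.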